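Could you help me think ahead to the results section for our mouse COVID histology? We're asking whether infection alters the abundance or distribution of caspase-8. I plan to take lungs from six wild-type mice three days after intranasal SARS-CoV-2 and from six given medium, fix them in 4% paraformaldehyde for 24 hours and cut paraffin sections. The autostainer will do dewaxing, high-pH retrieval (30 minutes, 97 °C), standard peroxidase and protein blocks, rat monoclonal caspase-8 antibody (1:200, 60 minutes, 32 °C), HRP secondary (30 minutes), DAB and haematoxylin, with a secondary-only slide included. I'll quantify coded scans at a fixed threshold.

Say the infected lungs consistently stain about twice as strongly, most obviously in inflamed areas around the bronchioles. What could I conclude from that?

The first consideration is whether inflamed lung could generate extra brown signal without extra caspase-8. Plasma contains roughly milligrams of IgG per millilitre, against micrograms per millilitre of applied primary, so leaked mouse IgG could matter if the anti-rat secondary cross-reacts. Leukocyte peroxidase is another candidate, although little should survive 30 minutes at 97 °C followed by blocking. Either would have to supply about half the infected signal to explain a doubling, which would be obvious on a secondary-only section containing lesions. Off-target binding by the primary escapes that control, but is a less likely explanation if the clone is knockout-validated and staining is cytoplasmic in intact cells, sparing debris and oedema.

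Cell number works on the same scale as the result. Peribronchiolar infiltration and alveolar collapse could, roughly, double the cells in a field, and leukocytes express caspase-8. Recruitment would be a real change in distribution, but requires no increase per cell. Three days is enough for both recruitment and new protein synthesis, so timing cannot separate them. Excluding airspace, counting nuclei and scoring epithelium separately would help.

The measurement is also nonlinear. DAB saturates in dark areas, while a modest intensity shift can carry many faint pixels over a fixed threshold. The direction should survive, but twice the staining need not mean twice the protein.

With a clean secondary-only section from infected lung, the supported conclusion is that infection increases caspase-8 immunoreactivity at day three, particularly in inflamed peribronchiolar regions. The likeliest reading is a real local increase, at least partly carried by incoming cells. If the clone lacks validation, inflamed caspase-8-deficient tissue would test its specificity. The result does not establish twofold upregulation per cell, caspase-8 activation, apoptosis or a role in causing the inflammation.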